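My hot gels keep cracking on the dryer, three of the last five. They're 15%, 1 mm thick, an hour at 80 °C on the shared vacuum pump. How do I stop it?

The likeliest cause is losing vacuum before the gel is dry, which 15% gels tolerate badly. Use the pump when nobody else will open the line, empty the trap and check the gasket.

After fixing, soak the gel for 30 minutes in 20% methanol with 3% glycerol (much more leaves it tacky). Dry it on wet filter paper under plastic wrap at 65 °C for about two hours, then let it cool under vacuum. Lift the flap before switching off the pump. Using 0.75 mm gels also helps.

If the label is phosphorus-32, you can skip drying for precious samples. Seal the wet gel in plastic and expose it to a phosphor screen for a few hours, accepting slightly softer bands.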